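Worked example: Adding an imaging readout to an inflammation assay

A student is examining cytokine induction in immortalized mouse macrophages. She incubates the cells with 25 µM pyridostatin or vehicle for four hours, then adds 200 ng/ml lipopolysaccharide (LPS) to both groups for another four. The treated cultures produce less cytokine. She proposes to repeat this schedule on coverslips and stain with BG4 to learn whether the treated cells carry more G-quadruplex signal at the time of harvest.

Her proposal is sound, and the order of addition is the reason. When LPS reaches macrophages first, or at the same moment as pyridostatin, the expected rise in BG4 staining can be lost. Simultaneous treatment can still suppress cytokines, so a flat stain would be misleading, and stabilization would have to be shown in unstimulated cells. Here the ligand has a four-hour head start, and an increase established in this way survives later LPS. She can therefore stain the same two groups that she uses for cytokines.

1. Seed coverslips at the density used in the functional assay.
2. Apply pyridostatin or an equal amount of vehicle for the full four hours. This interval matters most, and the two additions should not be merged to save time.
3. Add LPS to both groups and incubate for four more hours. Collect the medium so that cytokines are measured on the same schedule.
4. Check viability in parallel wells, since LPS makes pyridostatin less well tolerated. Because total exposure exceeds four hours, also check for DNA damage with γH2A.X staining.
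5. Fix and permeabilize the cells, stain with BG4 and its detection antibodies, and counterstain the DNA. Include a coverslip without BG4 to assess background.
6. Image both groups with identical settings and record the BG4 intensity of each nucleus.
7. Divide the mean for pyridostatin followed by LPS by the mean for vehicle followed by LPS. Obtain this quotient in three independent experiments.

If it exceeds one each time, she can conclude that pretreated cells have elevated quadruplex signal at harvest. Whether those structures cause the cytokine reduction is a separate question. The persistence of the signal has been characterized in only one macrophage line, and her own replicates will show whether it holds in hers.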